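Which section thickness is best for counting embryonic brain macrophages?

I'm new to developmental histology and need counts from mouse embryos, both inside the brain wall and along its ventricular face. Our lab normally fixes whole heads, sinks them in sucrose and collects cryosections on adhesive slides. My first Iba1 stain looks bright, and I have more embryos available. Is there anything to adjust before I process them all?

Your routine is fine for cells inside the wall. For the ventricular face, use vibratome slices about 500 µm thick and **seal each in agarose after cutting**.

Most macrophages in the ventricle adhere to its lining, with nothing else anchoring them. Slides look protective, yet these cells still shed onto the glass, so you undercount them and mistake some for free cells. Whole heads and careful washes don't guarantee retention, and ordinary floating staining leaves bald patches.

Embed an unopened brain in agarose and slice it. Moving each slice as little as you can, drip agarose over it (try 2–3% low-melting, near 37°C). Put a coverslip on until it firms, then remove it. Leave the gel in place while staining for Iba1, CD206 and ZO-1, allowing one to three days initially. Take confocal stacks beyond the cut faces, wherever labeling is uniform, and report surface cells per area and wall cells per volume.

This rests on little evidence, and Iba1 counting needs its own check. If possible, borrow reporter embryos and compare the same fields before and after staining.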